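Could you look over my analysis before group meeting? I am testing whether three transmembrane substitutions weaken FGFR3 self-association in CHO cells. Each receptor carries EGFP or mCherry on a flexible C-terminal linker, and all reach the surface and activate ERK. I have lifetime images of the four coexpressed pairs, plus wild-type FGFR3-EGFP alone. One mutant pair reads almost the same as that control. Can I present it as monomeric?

Not yet, because you need that mutant's lifetime without mCherry. A distant substitution can come with a donor-only shift of a few tenths of a nanosecond, even in a receptor that traffics and signals properly. If its baseline is longer, substantial FRET could simply bring it down to your wild-type control. Nobody knows how common this is, so check directly.

1. Image all four EGFP constructs with and without their matching mCherry partners in one session, using identical settings and membrane selection.
2. Inspect the donor-only values. Sequence any outlier and record its emission spectrum. If that has moved, reassess crosstalk, detection corrections and the Förster radius.
3. Compute E = 1 − τDA/τD from amplitude-weighted lifetimes, taking τDA from each pair and τD from that same variant alone.
4. Vary and measure acceptor expression at low surface density, alongside a non-interacting membrane pair.

Even if the mutant's efficiency remains low, it may still dimerize. Seek independent evidence, such as co-immunoprecipitation, and describe the result as unresolved at your meeting.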